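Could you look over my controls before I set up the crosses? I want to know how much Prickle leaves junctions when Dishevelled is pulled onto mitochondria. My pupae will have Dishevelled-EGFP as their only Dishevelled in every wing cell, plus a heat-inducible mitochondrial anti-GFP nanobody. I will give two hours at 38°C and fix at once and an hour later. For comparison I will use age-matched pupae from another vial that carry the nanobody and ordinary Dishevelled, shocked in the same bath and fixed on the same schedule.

Shock the two genotypes side by side and fix the first batch the moment they leave the bath, just as you propose. That sample gives you the best view of Prickle in the cytoplasm.

Controls become a worry in this kind of work when they contain the tagged protein or sit next to cells that do. An untagged copy does not stop Prickle from leaving junctions once tagged Dishevelled is trapped, and in a mosaic wing the release carries into untargeted cells distal to the clone. Your comparison pupae are separate animals with nothing for the nanobody to bind, so there is no targeted cell from which an effect could spread. Heat and nanobody alone leave the polarity proteins where they are.

Stain both groups together and image matching wing regions with identical settings. Confirm that EGFP has left the junctions, measure junctional and cytoplasmic Prickle, and calculate one mean of each per wing. Then compare genotypes within each time point. Set up the crosses with the controls you have chosen.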